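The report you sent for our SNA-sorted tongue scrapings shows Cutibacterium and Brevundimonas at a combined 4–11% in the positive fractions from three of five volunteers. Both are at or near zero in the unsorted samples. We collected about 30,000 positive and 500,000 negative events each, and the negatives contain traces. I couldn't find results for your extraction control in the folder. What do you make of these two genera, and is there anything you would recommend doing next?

Both are most likely contaminants. Cutibacterium commonly comes from skin and handling, and Brevundimonas from water, reagents or sorter fluidics. Your positives contained about 17 times fewer events than your negatives, so the same background DNA could give 4–11% in one and traces in the other. I wouldn't interpret either as an SNA binder on this evidence.

The extraction control is the first thing to resolve. I'll check whether one was sequenced with your batch and send you its read counts, or tell you if there wasn't one. Finding the same sequence variants there would implicate extraction or PCR, although a clean result would leave the sorter and staining reagents untested. Could you check whether those three volunteers shared a sort day or reagent lot? A 16S qPCR on the remaining extracts would also show whether they simply had the least template.

For now, recalculate enrichment without both genera, and report them separately, unscored. If your main hits hold, you probably needn't repeat the experiment.

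Next time, include sheath fluid collected from the stream, a cell-free mock stain containing SNA, and an extraction blank. Collect 100,000 or more positives if practical, with a negative fraction of matching size. Should either genus remain enriched at equal input with clean blanks, test an isolate for SNA binding with and without competing sugar. Sorting can reveal cells too rare to detect in the input, and even a skin or water organism may bind specifically. Whether it lives on the tongue would need separate evidence.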